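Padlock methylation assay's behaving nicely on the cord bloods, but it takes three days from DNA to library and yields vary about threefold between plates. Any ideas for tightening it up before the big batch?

I'd tackle yield first, since the spread between plates usually comes from input or evaporation. Normalise DNA after conversion, use foil seals and a heated lid, and aliquot one lot of probes and master mix reagents for the whole batch. Put the same converted control on every plate. If it varies too, look at capture or cleanup, and if it doesn't, look at conversion.

For speed, convert plates ahead and freeze them at −80 °C. Then compare a four-hour hybridisation with your current one on eight samples, keeping it only if unique molecule counts and methylation hold. Indexing straight from the exonuclease reaction and cleaning up once after pooling should help get you to two days.

If the weakest plates already give enough unique coverage, just normalise before sequencing.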